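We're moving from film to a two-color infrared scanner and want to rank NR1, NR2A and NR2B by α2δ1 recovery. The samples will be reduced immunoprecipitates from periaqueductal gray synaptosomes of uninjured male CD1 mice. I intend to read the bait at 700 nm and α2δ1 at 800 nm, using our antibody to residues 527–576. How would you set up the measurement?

The most important change is the primary antibody in your 800 nm channel. Replace it with Sigma C5105, against α2 residues 1–15. In these precipitates, the 527–576 antibody registers the NR2A-bound protein while largely overlooking what comes down with NR1 and NR2B. Your scanner would turn that into precise numbers suggesting that only NR2A is a partner, although all three are.

Run each eluate beside its IgG control and incubate every membrane with C5105. Choose secondaries that distinguish the two primaries, or use duplicate blots if the host species match. Scan below saturation, measure the α2 band near 150 kDa, and subtract the corresponding IgG signal. Use the 700 nm channel to verify bait recovery.

You can confirm the associations with HPA008621, which detects the much smaller δ1 chain released by reduction. A bright input lane is no substitute, since it cannot show that an antibody detects each bound pool.

Compare recovery using the IgG-corrected N-terminal values, and base any statement of selectivity on those.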